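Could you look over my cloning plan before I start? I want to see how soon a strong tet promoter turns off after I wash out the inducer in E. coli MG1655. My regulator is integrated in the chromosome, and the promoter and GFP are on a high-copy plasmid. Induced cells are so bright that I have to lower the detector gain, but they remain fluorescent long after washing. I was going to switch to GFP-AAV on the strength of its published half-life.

Your plan is sound, so make the AAV version. I steer people toward the milder ASV tag when the fluorescent gene itself is a single copy, especially if it encodes mNeonGreen, because AAV can then degrade enough protein to lose the signal altogether. In your strain only the regulator is chromosomal. The GFP comes from a high-copy plasmid, so the literature is a reasonable guide. Reported performance is somewhat inconsistent, so run one washout with tagged, untagged and nonfluorescent cells. If the tagged culture starts well above background and dims sooner, carry on.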